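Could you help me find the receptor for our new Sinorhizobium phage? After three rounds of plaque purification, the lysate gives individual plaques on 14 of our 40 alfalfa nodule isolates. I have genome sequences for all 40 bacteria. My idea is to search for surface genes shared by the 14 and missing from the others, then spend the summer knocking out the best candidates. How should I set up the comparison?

Your comparison assumes that the same phage infects all 14 isolates, so test that first. A second phage can survive three purifications. Your positives would then combine two host ranges, possibly with different receptors, and the search could miss both.

Sequence the lysate you used, assemble de novo, and inspect all well-covered contigs, checking for misassembly and mixed bases. By electron microscopy, look for separate groups of capsid size and full tail length. Should you find two genomes and two clearly different tails, pair them provisionally: the ratio of tail lengths should roughly equal the ratio of tape measure gene lengths.

Then run genome-specific PCR on plaques from each of the 14 hosts, alongside uninfected lawn. If there are two phages, try separating them on different hosts, verify the new stocks, and rescore all 40 isolates.

Now make one susceptibility column per verified phage and test it against gene presence and sequence variants, allowing for relatedness among the isolates. Choose your knockouts from those rankings.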